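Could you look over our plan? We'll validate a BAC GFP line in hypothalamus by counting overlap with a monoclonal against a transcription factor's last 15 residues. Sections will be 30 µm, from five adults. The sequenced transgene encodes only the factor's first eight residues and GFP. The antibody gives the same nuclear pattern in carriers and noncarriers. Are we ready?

You're confirming one signal with another, which can mislead if a single cause produces both. Yeast biologists meet this when several signs of a weak wall all turn out to reflect retained glycerol. With reporters, the danger is a leftover native fragment fused to GFP: the antibody binds it, and every green cell vouches for itself.

That requires the fragment to contain the epitope. Yours comes from the opposite end of the protein, and your staining matches the nontransgenic pattern, so ordinary co-staining is appropriate. Go ahead, and report double-positive cells as a fraction of both green cells and antibody-positive cells.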